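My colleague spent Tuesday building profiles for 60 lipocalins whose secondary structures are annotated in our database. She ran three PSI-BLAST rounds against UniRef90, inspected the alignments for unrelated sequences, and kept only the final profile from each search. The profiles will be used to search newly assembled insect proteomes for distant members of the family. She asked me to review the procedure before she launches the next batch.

Keeping only a late profile can hurt when it feeds a per-residue secondary structure predictor, probably because distant relatives differ locally from the query. For that task, stacking raw log-odds from rounds 1 and 2 may work better, though reports are mixed and it needs checking on validation chains. Her profiles, however, will be used to find remote family members. The distant hits gathered in later rounds supply the breadth that such a search needs. She should keep her final profiles and launch the batch as planned.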